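On day 4 of mouse pregnancy, a pulse of the protein LIF normally lets embryos attach. Supplying it that day fails in certain mutants with deficient uterine glands and weak progesterone signalling. Their uteri become ready about a day late, and an injection on day 5 restores attachment.

A bacterial stress response can be misjudged too. Bacillus subtilis reacts promptly when CCCP cuts its energy supply, but takes hours to react to mycophenolic acid, which probably works by a less direct route. A reading within the first hour misses most of it. Both errors come from holding a slow case to a faster one's clock, so that delay is recorded as inability.

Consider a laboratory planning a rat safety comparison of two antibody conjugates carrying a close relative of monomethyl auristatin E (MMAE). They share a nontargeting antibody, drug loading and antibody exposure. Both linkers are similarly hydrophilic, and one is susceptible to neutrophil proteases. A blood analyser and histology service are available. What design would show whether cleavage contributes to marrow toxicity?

The clock most likely to be borrowed is the single-dose screen, read at four to seven days. With MMAE, it detects an acute injury that appears to track hydrophobicity, the equivalent of the prompt CCCP response. Cleavage-related injury, like the mutant's receptivity, seems to arrive after the usual date. If the related drug behaves alike, the screen would wrongly exonerate cleavage. Moving one injection or reading may not suffice, however, since this injury is probably cumulative.

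The MMAE evidence is limited and may not transfer, so compare early and late effects directly. Establish a tolerated dose, without assuming that MMAE's 10 mg/kg applies, and give vehicle or conjugate to five or six rats per group on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before dosing on days 8 and 22, and at necropsy on day 29. Specify the late comparison as primary, and confirm any difference by grading marrow cellularity.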